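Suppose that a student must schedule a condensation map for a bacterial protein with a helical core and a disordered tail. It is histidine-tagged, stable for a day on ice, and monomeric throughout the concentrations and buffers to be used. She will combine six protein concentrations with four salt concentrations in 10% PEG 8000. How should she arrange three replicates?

The schedule assumes that protein taken straight from purification gives a fair test. That assumption can fail for proteins of similar architecture that purify as barrels or filaments. Their flexible regions are probably held fast within the assembly, so crowding produces aggregates and conceals the subunits' ability to condense. Those proteins need to be dissociated beforehand.

This failure requires an existing oligomer, however, and the student's protein is a monomer. There is nothing to take apart, and her first session can go directly to the map.

She should run all 24 conditions on each of three days, with fresh protein and a shuffled order. Staggering the additions lets her read every sample's turbidity at five minutes and classify it under the microscope at fifteen.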